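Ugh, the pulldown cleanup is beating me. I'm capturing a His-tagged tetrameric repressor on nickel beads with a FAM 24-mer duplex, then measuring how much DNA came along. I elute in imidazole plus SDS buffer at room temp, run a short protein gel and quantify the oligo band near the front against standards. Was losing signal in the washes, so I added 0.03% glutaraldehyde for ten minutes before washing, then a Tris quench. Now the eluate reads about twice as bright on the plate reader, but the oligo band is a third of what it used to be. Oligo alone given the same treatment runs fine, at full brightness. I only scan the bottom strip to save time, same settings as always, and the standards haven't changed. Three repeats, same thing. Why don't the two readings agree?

Your missing oligo is most likely staying with the fixed repressor and running above the strip you scan. Although glutaraldehyde reacts poorly with duplex DNA, a fixed oligomer can carry a short duplex through unheated SDS, either linked or trapped. The plate reader counts all the FAM, while your band counts only free DNA. Oligo alone runs normally because it has no protein to hold it.

To check this for your repressor, scan a whole gel, including the wells, before staining. FAM at the tetramer or above, only in the fixed lanes, would confirm it. Then split an eluate and compare it with and without digestion:

- Add proteinase K to about 0.5 mg/ml and incubate at 55 °C for an hour, with SDS diluted to roughly 0.5 to 1%.
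- Treat the standards identically, since warming may partly melt a 24-mer.
- Integrate the whole band, because leftover peptides can slow or broaden it. If recovery is incomplete, digest overnight. Heat alone won't reliably reverse glutaraldehyde links.

If nothing shows higher up and digestion restores nothing, check the plate signal with a fixed, no-DNA pulldown, since glutaraldehyde-treated protein can fluoresce in the FAM range. Run that blank anyway before trusting the twofold gain. If it is low, you could simply quantify by plate against standards in matching elution buffer.

Include a scrambled duplex too, as fixation can trap nonspecific DNA. If that is high, drop the fixative and use quick, cold, lower-salt washes.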